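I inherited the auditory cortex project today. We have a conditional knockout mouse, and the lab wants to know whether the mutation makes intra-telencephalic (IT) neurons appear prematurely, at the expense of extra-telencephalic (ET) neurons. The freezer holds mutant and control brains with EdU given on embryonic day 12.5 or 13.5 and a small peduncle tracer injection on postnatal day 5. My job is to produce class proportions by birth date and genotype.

What would actually show me that a cell is IT? Missing peduncle tracer will not. In somatosensory cortex, these injections mostly catch day 13.5 neurons and skip the non-callosal day 12.5 cohort. If that holds here, subtraction would make even my controls seem to produce IT neurons first.

I need new pups with the corpus callosum saturated on postnatal day 5, while transient IT axons remain. I will inject 0.5% fluorescent cholera toxin B into the tract, starting with about 460 nl at each of two sites, and examine the other hemisphere on day 10. I must also add a day 14.5 pulse, when I expect many deep IT births.

For each genotype, layer and pulse, I will divide traced EdU-positive excitatory cells by all EdU-positive excitatory cells. Deep negatives stay presumptive ET.

Auditory cortex needs its own validation, so I will pilot coordinates, check upper-layer filling, and confirm that a second, subcortical color rarely overlaps. Double negatives get their own column and TLE4 staining. I also need to check that mutant axons cross normally, or a guidance defect could masquerade as changed fate.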